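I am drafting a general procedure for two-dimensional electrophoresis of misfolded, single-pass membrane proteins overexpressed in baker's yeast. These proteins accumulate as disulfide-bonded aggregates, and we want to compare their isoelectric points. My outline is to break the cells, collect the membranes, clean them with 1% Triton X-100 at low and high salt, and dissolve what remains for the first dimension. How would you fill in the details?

The most important edit is to delete the cleaning stage. Triton washing converts aggregates that would dissolve almost entirely in focusing buffer into bigger ones that withstand it. Users of your procedure would discard their target with the last pellet and might conclude that it was insoluble all along.

Write the procedure this way:

1. Lyse the cells without detergent and collect the membranes.
2. Preferably, do no washing. Where a wash is unavoidable, use only 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, which does not enlarge the aggregates.
3. Resuspend in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Never omit the reductant, since disulfides link the chains.
4. Centrifuge for 45 minutes at 16,000 × g and 20°C, and focus the supernatant. Expect extra host spots as the price of recovering the target.

Material already washed in Triton can be dissolved in 4% SDS or 6 M guanidine hydrochloride, each with reductant. Neither solution can be focused directly, so instruct users in that position to begin again with fresh membranes.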